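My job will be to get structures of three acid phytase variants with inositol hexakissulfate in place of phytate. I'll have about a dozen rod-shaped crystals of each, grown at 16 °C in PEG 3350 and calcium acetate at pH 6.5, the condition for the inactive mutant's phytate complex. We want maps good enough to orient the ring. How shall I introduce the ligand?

I notice that everything I know about this condition concerns a different ligand. Close relatives needn't have the same tolerances, and whichever is further from its comfortable range comes out looking defective. Membrane recordings have this problem: an oil pretreatment that seals pure lipid can leave a lipid-polymer blend leaky, for reasons still uncertain, and the polymer gets the blame.

What I'd be inheriting is the pH. Phytate binds at 6.5, but the sulfate can already be a hundredfold weaker at 5.5 than at 3.0. I could spend every crystal on empty maps and then fault the variants. The evidence is narrow, and calcium acetate may contribute, so I need my own curves.

First I'll measure IC50 against pH for each variant at fixed substrate. Then I'll move crystals to the most inhibitory pH they survive. If that's 3.0, I'll soak for 10–25 minutes in fresh 0.6 M glycine, 20% PEG 3350 and 20% glycerol, without calcium acetate, and with inhibitor close to saturation at 9 mM. For freezing, only PEG and glycerol will go up, to 22% and 30%.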